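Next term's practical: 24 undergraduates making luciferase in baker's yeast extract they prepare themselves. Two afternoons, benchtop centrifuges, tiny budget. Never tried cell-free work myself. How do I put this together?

I'd have twelve pairs make extract with glass beads on the first afternoon and translate ready-made luciferase mRNA on the second. Yields will be modest, so borrow a luminometer or luminescence plate reader.

1. Rehearse everything a month ahead and freeze a working extract as the positive control and backup. Buy capped, polyadenylated firefly luciferase mRNA, or get some from a yeast translation lab, ideally with a leader proven in yeast.

2. Grow a lab strain, preferably protease-deficient, in YPD to an OD600 of 1 to 2, allowing 500 mL per pair. Pellet it before class. Packet yeast needs growing up first.

3. On day one, wash cells in cold 30 mM HEPES-KOH at pH 7.4, 100 mM potassium acetate, 2 mM magnesium acetate and 2 mM fresh DTT. Resuspend at 1 mL per gram, adding 0.5 mM PMSF yourself because it is toxic. Vortex with 0.5 mm beads for six 30-second bursts, icing between them.

4. Spin twice for 10 minutes at top speed in a cold microfuge. Desalt through reusable Sephadex G-25 columns in the same buffer to remove small inhibitors. Snap freeze and store at −80 °C.

5. On day two, set up 20 µL reactions containing half extract and 200 ng mRNA. Aim for final concentrations of 25 mM HEPES, 120 mM potassium acetate, 1 mM ATP, 0.2 mM GTP, 40 µM each amino acid, 25 mM creatine phosphate, 0.2 mg/mL creatine kinase and 2 mM DTT. Have pairs compare 1, 2, 3 and 4 mM magnesium, counting the extract's salts, alongside a no-mRNA blank.

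6. Incubate for an hour at 22 to 25 °C, add luciferase assay reagent and read.

Warm lysis and RNase are the usual failures, so insist on ice and gloves. Skip nuclease treatment, since endogenous translation makes no light. If your rehearsal signal is weak, NanoLuc is much brighter, though its substrate costs more.

To save money, also rehearse with some extract kept off the column, replacing creatine phosphate and kinase with 20 mM fructose-1,6-bisphosphate and trying 4 to 8 mM magnesium. This runs on the extract's own glycolysis, which desalting can weaken. It may not match creatine phosphate in baker's yeast, so switch only if the signal is reliably strong.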